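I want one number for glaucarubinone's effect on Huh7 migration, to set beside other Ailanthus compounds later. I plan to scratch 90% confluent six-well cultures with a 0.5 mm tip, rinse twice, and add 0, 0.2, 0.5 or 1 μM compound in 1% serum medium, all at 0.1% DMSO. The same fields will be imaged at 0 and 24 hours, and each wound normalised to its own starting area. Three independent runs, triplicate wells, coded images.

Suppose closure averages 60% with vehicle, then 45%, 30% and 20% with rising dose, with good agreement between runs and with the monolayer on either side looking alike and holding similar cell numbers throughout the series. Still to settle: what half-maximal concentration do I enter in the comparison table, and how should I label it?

The main thing that could spoil this number is cell loss. Glaucarubinone is a quassinoid, a class that inhibits protein synthesis, and cells in 1% serum may tolerate it poorly, so a wound could stay open because they are dying. To explain a fall from 60% to 20% closure, though, the damage would have to be substantial, and you would expect rounding, detachment or thinning beside the wound. Your flanking monolayers look alike and hold similar cell numbers across the doses, so killing is an unlikely explanation.

Slower division could also reduce closure, but Huh7 cells near confluence in low serum should divide only modestly in 24 hours. A difference in proliferation large enough to remove two thirds of the closure should also have left noticeably more cells in the vehicle wells, and it did not.

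That leaves the definition of half-maximal. Relative to vehicle, closure is 75%, 50% and 33% at 0.2, 0.5 and 1 μM, so the halfway point falls on a tested dose and is bracketed on both sides. The response has not reached a plateau, which means a fit with a free lower limit would be poorly constrained. Treating the top dose as the maximal effect would give roughly 0.3 μM, a value that depends on where you happened to stop. Half of vehicle closure is the better definition for comparing compounds.

Enter about 0.5 μM, labelled as "absolute IC50 for Huh7 scratch-wound closure, relative to vehicle (24 hours, 1% serum, 0.1% DMSO)". Add that vehicle closure was 60% and that there was no evident cell loss up to 1 μM, and give the spread of the values from the three runs. It is reasonable to read this as reduced migration under these conditions, and you can set it beside other Ailanthus compounds tested the same way.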